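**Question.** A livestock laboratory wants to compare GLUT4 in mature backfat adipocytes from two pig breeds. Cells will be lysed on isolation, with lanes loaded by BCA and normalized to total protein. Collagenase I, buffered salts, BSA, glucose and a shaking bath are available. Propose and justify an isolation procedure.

**Model answer.** The comparison rests on a sum that cannot distinguish its contributors. When something added during handling enters such a sum, the intended component is overestimated, especially if it is scarce. In bacterial cultures, dye lost from the liquid is taken to measure polysaccharide, yet the antibiotic gentamicin can itself bring down Congo red and mimic binding.

The corresponding additive here would be BSA, customarily included to protect cells. Counted alongside the little protein that fat cells contain, it would lower apparent GLUT4. Unequal retention could invent a breed difference.

In human adipocytes, BSA outlasts three washes and can give a false band near GLUT4. Pig cells should be suspected of the same, so begin without it. Digest with 0.05% collagenase I in salts and 5 mM glucose at 37°C for 45–60 minutes, filter at 250 µm and wash three times, all albumin-free. Evidence for unchanged yield is slim even in humans, so first process one sample per breed with and without BSA, comparing recovery and probing for albumin.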